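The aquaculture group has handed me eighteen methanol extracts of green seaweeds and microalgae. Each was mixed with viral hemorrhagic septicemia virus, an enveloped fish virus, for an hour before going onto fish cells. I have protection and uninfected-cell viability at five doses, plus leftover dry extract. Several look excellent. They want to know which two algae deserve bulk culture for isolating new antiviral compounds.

These aren't leaves, but they are green tissue in alcohol, so I should expect pheophorbide A from chlorophyll breakdown. Tens of ng/mL can disable an enveloped virus, even with dark incubation. If I just pick the best protectors, we could grow tanks of algae to rediscover a trace pigment. Rejecting everything containing it might leave nothing.

I need to know how much protection it explains. I'll measure its mass fraction by HPLC at 650 nm against an authentic standard and multiply by each dose to get its concentration, c. Reports from other labs are mixed, and I can't assume they carry over to a fish virus. I'll therefore run the pure compound three separate times under our exact conditions, lighting included, and fit P(c) = c^h / (EC50^h + c^h), with h as the slope.

Then I'll subtract P(c) from observed fractional protection at the lowest non-toxic dose protecting above 80%, diluting if the prediction saturates. The two largest remainders that clear both assay and curve uncertainty get the tanks, although unexplained activity doesn't guarantee new chemistry.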